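Benchmarking against primary lung cells is meant to show how faithful stem-cell-derived copies are. Primary cells need supporting fibroblasts, but these make the derived cells lose identity markers. Growing both with fibroblasts therefore understates the resemblance.

Eggplant breeders culture anthers to obtain embryos from immature pollen. Some genotypes make only shapeless callus on the standard medium and seem incapable, yet form embryos on a dilute medium with a different hormone. Which ingredient matters is unknown.

In both cases, uniform treatment hides the ability of whichever candidate it suits least.

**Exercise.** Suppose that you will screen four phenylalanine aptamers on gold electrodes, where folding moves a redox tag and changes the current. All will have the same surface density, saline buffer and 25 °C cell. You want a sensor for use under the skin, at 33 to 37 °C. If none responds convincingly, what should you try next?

**Solution.** The aptamers correspond to the cell types or genotypes, and the 25 °C cell to the shared culture conditions. A weak result could thus eliminate a sequence that would work in the body. Unlike a breeder, however, you can't give each candidate its favourite conditions, because skin sets the final temperature.

On gel-coated transistors, a cortisol aptamer's signal can vanish or reverse with temperature although binding continues, probably because its refolding changes. Your electrodes also report shape, so the same trouble is plausible, though unproven.

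Retest three electrodes per aptamer, with nonspecific DNA controls, at 21, 25, 33 and 37 °C. Record signed changes from a stable blank at each temperature. Calorimetry should distinguish silent binding from lost binding. Keep a candidate only if its response stays strong and keeps its sign from 33 to 37 °C.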